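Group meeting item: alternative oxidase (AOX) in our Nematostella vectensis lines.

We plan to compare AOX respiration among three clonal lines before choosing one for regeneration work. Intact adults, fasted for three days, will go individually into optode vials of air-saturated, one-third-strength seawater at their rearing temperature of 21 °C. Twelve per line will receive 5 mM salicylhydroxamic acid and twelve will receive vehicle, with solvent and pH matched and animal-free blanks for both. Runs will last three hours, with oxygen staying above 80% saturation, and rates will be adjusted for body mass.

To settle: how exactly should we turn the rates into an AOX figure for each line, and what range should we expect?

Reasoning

The obvious calculation subtracts the salicylhydroxamic acid (SHAM) rate from the vehicle rate. Matched blanks cover chemical oxygen consumption, fasting limits digestive variation, and 80% saturation makes hypoxia a minor concern. What remains is whether the difference measures AOX.

AOX and the cytochrome pathway draw on the same ubiquinol pool. In a resting, fasted animal, the cytochrome pathway probably has considerable spare capacity. If AOX carried 10% of the electrons, the other route would need to speed up by only about 11% to hide its inhibition. Respiratory control may limit that compensation, but its extent is unknown. Meanwhile, three hours in 5 mM SHAM could inhibit other enzymes or change contraction and movement, shifting oxygen uptake by as much as the signal sought.

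Precision is also marginal. Assuming 20% variation among animals after mass adjustment, twelve per group gives a standard error of about 8% of respiration for each difference, and about 12% for a contrast between lines. Lines would need to differ by roughly 30 percentage points to be separated reliably.

The planned rates therefore very probably cannot yield an AOX figure. They give only SHAM-sensitive respiration, which could be near zero, negative, or inflated by toxicity, so no defensible AOX range follows from them.

The better comparison is AOX capacity. Measure each animal in short successive runs at baseline, with cyanide, and with cyanide plus SHAM. Subtract the last blank-corrected rate from the cyanide rate, adjust for mass, and average within each line. First titrate both inhibitors to the lowest doses giving a plateau, and include cyanide-only animals to correct for decline over time. Let that pilot set the expected range, and report the result as capacity, since normal AOX flux remains unmeasured.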